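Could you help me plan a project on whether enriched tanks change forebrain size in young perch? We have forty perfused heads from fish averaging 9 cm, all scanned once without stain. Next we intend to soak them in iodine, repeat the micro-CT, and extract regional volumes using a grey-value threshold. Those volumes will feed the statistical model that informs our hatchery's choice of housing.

Remove the two lenses from every head before any soaking. Work on moist tissue, cut a little way along the edge of the cornea, release the lens from its ligament and muscle, and withdraw it without dragging the eye. Keep the eye cups attached and the skull intact.

Otherwise the lenses will concentrate iodine and cause beam hardening. Forebrain voxels could then drop below your threshold, and your model would treat them as missing tissue. How large that error would be is unmeasured, and the evidence is sparse, so overlay your first segmentations on the slices nearest the orbits.

Next, stain at room temperature with stirring, using 50 mL per head of 1% iodine and 2% potassium iodide (w/v) in water. Replace it every day and budget four days. Confirm the timing by scanning a spare daily until its slowest region is clearly bounded, contrasts well and has passed its peak interquartile range.

Finally, process both housing groups alike and report regional shrinkage, since unbuffered stain may take roughly a sixth off each width.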